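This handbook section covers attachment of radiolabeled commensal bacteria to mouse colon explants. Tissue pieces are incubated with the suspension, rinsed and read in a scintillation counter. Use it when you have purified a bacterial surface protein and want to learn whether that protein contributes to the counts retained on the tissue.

1. Assay the protein's binding to bacteria and colon cells separately. Anything binding both can couple them, inflating counts enough to overwhelm competition.
2. If it binds both, prepare its ligand-binding domain alone, to remove the bacterial contact.
3. Require preserved host binding and background bacterial binding, since slight residual affinity can still trap labeled organisms.
4. Give matched explants the domain, the uncut protein or an irrelevant control, so that blocking and coupling can be distinguished.
5. Divide counts by control counts. A domain ratio below one with an uncut ratio above one supports involvement in attachment.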